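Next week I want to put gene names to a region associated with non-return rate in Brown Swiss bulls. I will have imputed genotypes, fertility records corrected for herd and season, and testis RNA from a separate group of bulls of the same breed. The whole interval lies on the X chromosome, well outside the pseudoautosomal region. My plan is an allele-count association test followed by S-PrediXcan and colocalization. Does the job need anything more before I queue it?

The breed and trait make me stop and think about coding. In Brown Swiss bull fertility, additive scans miss recessive loci, and feeding recessive statistics to the gene-level tools yields candidates there despite the dosage models. With a stronger recessive peak on an autosome, I would run the better of the two recessive codings per variant beside the additive input, and check any extra genes against simulated null traits.

That loss of power needs three genotype classes, with heterozygotes resembling one homozygote, so that a straight line fits badly. My bulls each carry one copy of this interval. A bull has either the reference or the alternate allele, and any coding that separates those two groups gives the same test. There is no further signal for recoding to recover.

So the usual work will do:

1. I will confirm that the region is called as haploid, treat heterozygous calls as quality problems, and use the same dosage scale in the mapping cohort and the RNA panel.
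2. I will fit the allele-count model with a correction for relatedness, keeping variants with minor allele frequency above 0.5% and aligning effect alleles with the prediction weights.
3. I will run S-PrediXcan with the testis expression and splicing models that have zscore_pval < 0.05 and rho_avg > 0.1. I will keep Bonferroni-significant hits whose prediction-performance P value is under 0.05 divided by the hit count.
4. I will run coloc.abf within ±5 Mb of any peak with P < 5×10⁻⁸ in the interval, asking for PP.H4 > 0.8 and PP.H3 < 0.5.

Whatever passes goes down as a candidate, since colocalization cannot tell tightly linked variants apart. I am queuing the additive analysis as planned.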